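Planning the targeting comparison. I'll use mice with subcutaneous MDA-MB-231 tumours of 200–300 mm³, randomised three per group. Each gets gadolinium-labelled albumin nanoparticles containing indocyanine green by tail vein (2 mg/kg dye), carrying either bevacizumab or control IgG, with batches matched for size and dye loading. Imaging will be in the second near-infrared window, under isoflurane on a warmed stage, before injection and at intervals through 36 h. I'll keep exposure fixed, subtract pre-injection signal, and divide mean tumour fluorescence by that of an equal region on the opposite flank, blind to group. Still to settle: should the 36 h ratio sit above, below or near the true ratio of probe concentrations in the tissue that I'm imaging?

The fluorescence ratio will track the concentration ratio if the dye is similarly bright at both sites and its light is collected with similar efficiency.

Tumour acidity could in principle upset the first condition. However, the sulfonate groups of indocyanine green remain ionised at both pH 6.5 and 7.4, and its chromophore has no group that titrates over that interval. Albumin binding also persists and shelters the dye, and these particles have no stated acid-responsive component. A meaningful distortion would need a brightness change of tens of percent, which this pH difference is unlikely to produce.

Tissue optics could affect the second condition, because overlying skin contributes signal and scattering blurs the tumour margin. A tumour of 200–300 mm³ is roughly 7–8 mm across, however, and lies beneath well under a millimetre of skin. It is large relative to the blur in the second near-infrared window and should supply most of the signal in a region drawn within its edges. Mixing with normal tissue should therefore pull the ratio only modestly towards one. Autofluorescence, which would do the same, is low and has been subtracted.

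Self-quenching could matter if densely loaded particles broke down to very different extents at the two sites. By 36 h, though, much of the material retained at both sites will have undergone cellular processing, while dye released into blood is rapidly cleared by the liver. Bulk tissue concentrations after 2 mg/kg should also be too low for substantial reabsorption. Nothing given suggests a large difference in brightness per molecule.

The 36 h ratio should sit near the true ratio of probe concentrations in the imaged tissue, with any residual bias probably slightly downward. Provided the flank signal remains clearly above its pre-injection level, it is a reasonable measure for comparing the matched bevacizumab and IgG particles, and no pH correction is needed.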